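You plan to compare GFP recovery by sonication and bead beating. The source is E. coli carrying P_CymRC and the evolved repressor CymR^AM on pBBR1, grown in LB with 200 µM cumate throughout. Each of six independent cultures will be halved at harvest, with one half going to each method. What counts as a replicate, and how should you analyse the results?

Model answer: The protein supply depends on a regulator engineered for sensitivity, and such regulators can switch off poorly. Here S110G and A171V raise uninduced expression and narrow the graded range, so experiments needing a tight baseline should restore both wild-type residues.

To mislead us, however, those effects would have to enter the comparison. No culture is uninduced, no doses are compared, and both halves start with the same GFP content, however it arose. Keep CymR^AM and treat each culture as one replicate, giving six pairs. Subtract buffer blanks, calculate the log ratio of recovered fluorescence within each pair, and report the mean with its confidence interval.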